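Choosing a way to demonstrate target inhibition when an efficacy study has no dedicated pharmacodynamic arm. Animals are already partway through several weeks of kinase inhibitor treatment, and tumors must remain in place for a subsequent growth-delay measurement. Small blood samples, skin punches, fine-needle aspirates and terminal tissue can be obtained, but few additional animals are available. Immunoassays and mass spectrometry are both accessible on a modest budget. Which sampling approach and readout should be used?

Use the few extra animals as a small tumor-bearing satellite group, measure phosphorylated and total target by immunoassay, and link the result to the main study through plasma drug levels. This shows inhibition in tumor without disturbing growth delay.

1. Aim for three treated and three vehicle animals, dose for three to five days, and collect tumor, skin and plasma near peak exposure, often two to four hours after dosing. Add a trough group if numbers allow.
2. Freeze tissue immediately and lyse with phosphatase inhibitors. Use an ELISA or electrochemiluminescence assay for an autophosphorylation site or direct substrate, which is cheaper and needs less material than phosphoproteomics.
3. Take 10 to 20 microliters of blood at peak and trough from all study arms, and measure drug by LC-MS/MS to confirm comparable exposure.

Freeze the terminal tumors too, and assay them first if satellites can wait. After weeks of dasatinib, target and substrate phosphorylation can stay low for one to three weeks, even during regrowth, though other inhibitors may differ. Compare four or five per arm with vehicle for a coordinated decrease, recording size and time since dosing. A decrease may reflect lasting tissue change or continued inhibition, and its absence doesn't exclude earlier inhibition. You can also redose other animals after their final measurement and harvest them alongside vehicle-dosed partners.

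Skin punches are the best alternative for following inhibition over time, provided the pathway is active there and the satellites show that skin tracks tumor. Blood cells can serve similarly if they express the target.

Choose fine-needle aspirates if satellites aren't feasible and the target is tumor specific. Pilot the yield first and sample every arm equally, since needling can affect growth.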